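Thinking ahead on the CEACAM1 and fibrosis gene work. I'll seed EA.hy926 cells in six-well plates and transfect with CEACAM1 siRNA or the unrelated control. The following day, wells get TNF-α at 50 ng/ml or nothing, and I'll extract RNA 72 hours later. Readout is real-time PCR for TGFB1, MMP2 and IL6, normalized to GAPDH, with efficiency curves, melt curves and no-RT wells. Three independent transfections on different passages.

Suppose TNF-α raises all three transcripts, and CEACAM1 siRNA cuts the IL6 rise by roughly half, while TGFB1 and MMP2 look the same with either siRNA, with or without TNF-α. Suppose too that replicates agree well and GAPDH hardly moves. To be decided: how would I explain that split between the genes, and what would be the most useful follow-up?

The timing is the first thing I'd question, since I harvest about 96 hours after transfection. Dividing cells dilute siRNA, and TNF-α may raise CEACAM1 expression, so knockdown could be fading. Could that produce the split? It would require TGFB1 and MMP2 to recover while IL6 stayed suppressed, or to need much deeper depletion. That is possible, but good siRNAs commonly work for four days, and the IL6 effect suggests something is still acting. It limits how strongly I can word the negative results, particularly as I haven't planned to measure CEACAM1 itself.

My other concern is that a single siRNA could lower IL6 through an off-target effect. The unrelated control covers transfection stress but not sequence-specific silencing, and repeat transfections would reproduce such an effect faithfully. A twofold change is within its reach, so this deserves a direct check, though nothing in the pattern particularly favours it. General toxicity fits poorly, given steady GAPDH and two unaffected transcripts.

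The genes also have good reason to behave differently. IL6 is a direct NF-κB target with a short-lived message, so its level closely follows ongoing inflammatory signalling. TGFB1 and MMP2 are more constitutively expressed, and their rise over three days can come through slower, indirect changes in cell state.

My working explanation is therefore that CEACAM1 supports part of the TNF-α-driven IL6 response, while TGFB1 and MMP2 transcripts are insensitive to this degree of knockdown. The most useful follow-up is to repeat with a second, non-overlapping siRNA, confirming CEACAM1 protein loss at TNF-α addition and at harvest. I'd sample IL6 RNA and secreted protein at roughly 2, 6, 24 and 72 hours, and check p65 activation within the first hour. An early deficit would point to initial TNF signalling, whereas a late one would suggest that CEACAM1 sustains the response.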